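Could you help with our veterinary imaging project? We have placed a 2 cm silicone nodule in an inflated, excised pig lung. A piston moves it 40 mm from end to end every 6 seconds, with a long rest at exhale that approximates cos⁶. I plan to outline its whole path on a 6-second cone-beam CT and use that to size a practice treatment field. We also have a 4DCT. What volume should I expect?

Expect an outline of only about 5 cc, and size your field from the 4DCT maximum intensity projection (MIP) instead. Positions the nodule passes quickly appear in few projections, so little beyond its exhale image can be contoured, even with a whole breath scanned.

Your amplitude A is half the travel, or 2 cm. The static volume, V = πd³/6, is 4.2 cc, and the true path, V + πd²A/2, fills 16.8 cc. A nodule this size should match the MIP up to 10 mm amplitude. The outline then drops suddenly, staying near 1.2V from 15 mm.

Contour both images at −600 HU, remove artifacts in a fixed lung window, and register on the stationary container. Dice overlap around 0.3–0.5 suggests collapse, whereas about 0.8 suggests a complete path. A dense, convincing nodule is no reassurance. Add a 60-second scan, which should come within about 1 cc of the MIP.

These expectations come from synthetic phantoms on one scanner model, so step through piston strokes to locate the transition in your tissue.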